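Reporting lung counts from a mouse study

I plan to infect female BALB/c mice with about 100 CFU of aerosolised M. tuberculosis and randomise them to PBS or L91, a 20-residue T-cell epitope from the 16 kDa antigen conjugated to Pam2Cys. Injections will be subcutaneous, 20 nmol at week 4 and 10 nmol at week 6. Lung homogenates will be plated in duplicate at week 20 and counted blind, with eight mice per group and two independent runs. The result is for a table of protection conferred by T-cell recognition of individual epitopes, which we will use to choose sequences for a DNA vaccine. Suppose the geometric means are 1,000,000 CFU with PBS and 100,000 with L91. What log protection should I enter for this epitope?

Don't enter a value for the epitope from this experiment. The difference is 1.0 log10 (6.0 minus 5.0), but you can report it only as the effect of the whole L91 lipopeptide against PBS.

Pam2Cys is a potent TLR2/6 agonist, and only the treated mice receive it. They are already infected when dosed, so it could activate macrophages and alter the developing response to many other mycobacterial antigens, whatever peptide is attached. Those mice could then have fewer bacteria with little or no contribution from T cells recognising your sequence.

Could that explain a tenfold difference 14 weeks after the last injection? The acute cytokine response fades within days, and the injections are distant from the lung, which makes an epitope-specific contribution plausible. However, nanomole doses are strongly stimulatory in mice, and lung counts change slowly during chronic infection, so an early reduction or a shift in immune control could outlast the stimulus. The lipid might account for little, some or all of the effect. Randomisation, blind counting and a second run cannot separate those possibilities.

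The distinction matters for your selection because a DNA vaccine will encode the peptide without the Pam2Cys. You could end up choosing a sequence for a benefit that it leaves behind.

Add a group given Pam2Cys conjugated to an irrelevant peptide of similar length and solubility, ideally a non-mycobacterial CD4 epitope presented in BALB/c mice, at the same molar doses and times. Enter the mean log10 CFU of that group minus that of the L91 group, with a confidence interval. For example, a control count of 1,000,000 would support 1.0 log of sequence-specific protection, whereas 100,000 would support none. Confirm an epitope-specific T-cell response by peptide restimulation, and use T-cell depletion or transfer if you need to establish that those cells cause the protection.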